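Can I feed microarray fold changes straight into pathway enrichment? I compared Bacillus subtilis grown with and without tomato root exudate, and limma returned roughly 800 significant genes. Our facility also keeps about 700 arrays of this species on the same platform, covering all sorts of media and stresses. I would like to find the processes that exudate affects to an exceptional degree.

That would reward habitually variable genes and bury tightly regulated ones, whichever instrument measured them. Use your normalized archive to estimate each gene's transcriptional plasticity: its standard deviation of log expression, corrected for mean intensity. For significant genes, regress log10 of absolute log2 fold change on log10 plasticity by LOESS, separately by direction. Rank by observed over expected magnitude, keeping the original sign, and run enrichment. This approach comes from RNA-seq, so check that your arrays show the trend and that adjustment removes it. Confirm new pathways independently.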